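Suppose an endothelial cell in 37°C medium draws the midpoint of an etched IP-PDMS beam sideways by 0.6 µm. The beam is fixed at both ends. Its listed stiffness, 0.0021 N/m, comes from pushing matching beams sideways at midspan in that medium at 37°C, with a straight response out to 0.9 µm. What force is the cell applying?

The beam moves until its restoring force balances the cell's pull. For a straight response, that force is kδ, so F = kδ, where k must describe the beam as the cell encounters it.

For slender etched IP-PDMS beams, that requirement can fail when k comes from air or from a model. Here k comes from the same medium, direction and loading point, over a range that includes 0.6 µm, so it applies directly.

Since 0.0021 N/m equals 2.1 nN/µm, the cell applies F = 2.1 × 0.6, or about 1.3 nN.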